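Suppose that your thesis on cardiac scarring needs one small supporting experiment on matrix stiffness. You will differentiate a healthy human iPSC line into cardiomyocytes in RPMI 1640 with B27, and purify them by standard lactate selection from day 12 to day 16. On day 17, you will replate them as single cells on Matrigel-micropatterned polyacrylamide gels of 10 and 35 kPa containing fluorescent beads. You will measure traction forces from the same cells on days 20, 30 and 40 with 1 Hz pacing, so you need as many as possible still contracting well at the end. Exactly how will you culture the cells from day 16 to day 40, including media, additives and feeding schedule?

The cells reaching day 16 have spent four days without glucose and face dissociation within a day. The same cells must still contract on day 40, however, so the medium has to be chosen for endurance. Does that require changing fuel at all? Cardiomyocytes pass selection by oxidising lactate, and sparse cells will hardly exhaust it between feeds. Either fuel is therefore plausible, and argument alone cannot choose between them.

What decides it had to be learned by growing such cells. With glucose restored, they tend to look better at first but lose force and die sooner, most noticeably on stiff gels. Uninterrupted lactate tends to preserve them better, although over half may still be lost. Why is uncertain, and the evidence is narrow, with mixed results across laboratories.

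From day 16, continue glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate. Replate on day 17 in this plus 5% KnockOut Serum Replacement and 5 µM Y-27632, removing both after 24 hours. Feed every two days through day 40. Since this line could respond differently, carry a small glucose comparison at both stiffnesses and judge it on day 40, because day 20 may mislead.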